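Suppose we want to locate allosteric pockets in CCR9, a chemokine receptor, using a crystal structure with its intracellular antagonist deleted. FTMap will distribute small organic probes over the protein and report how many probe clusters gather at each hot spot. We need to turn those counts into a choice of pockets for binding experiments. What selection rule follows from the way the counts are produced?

CCR9 has a large chemokine-binding cavity as well as its intracellular pocket, and both are mapped in the same run.

FTMap docks 16 probe types and retains a few low-energy clusters of each. Places where clusters overlap become hot spots. A hot spot's count is therefore its share of a limited total, and is not a direct measurement of affinity.

For soluble proteins, a count of 16 marks druggability. Transferring that number assumes that real GPCR pockets receive a similar share. A sizeable minority do not, and some hold only about ten clusters. CCR9's intracellular site is among those that can fall short.

The limited total suggests one explanation, in which rival cavities and neighboring hot spots split the probes. It is also possible that few probe types suit a rigid, water-free pocket, in which case ranking could miss it too. The practical basis for using rank is that known interior sites usually come in the top three, chiefly in modulator-bound crystal structures. This leads to the following procedure.

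1. Run FTMap and FTSite on the seven-helix domain.
2. Keep pockets containing FTMap hot spots 0 to 2 or matching FTSite's top three.
3. In every pocket, calculate a combined count, N = n₁ + n₂ + …, for hot spots whose centers lie less than 5 Å apart. Rerank and add new top-three pockets. This benefits some known sites but remains untested for discovery.
4. Set aside the chemokine site and lipid sites, since either can rank first.

To check the run, also map a druggable soluble protein. If it misses 16, review the setup. If only the antagonist pocket misses, the cutoff is unsafe, for whatever reason. A pass does not validate the cutoff for other structures. Add another method if both programs rank the known pocket below third.

Then test the remaining candidates experimentally, however far below 16 they fall.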